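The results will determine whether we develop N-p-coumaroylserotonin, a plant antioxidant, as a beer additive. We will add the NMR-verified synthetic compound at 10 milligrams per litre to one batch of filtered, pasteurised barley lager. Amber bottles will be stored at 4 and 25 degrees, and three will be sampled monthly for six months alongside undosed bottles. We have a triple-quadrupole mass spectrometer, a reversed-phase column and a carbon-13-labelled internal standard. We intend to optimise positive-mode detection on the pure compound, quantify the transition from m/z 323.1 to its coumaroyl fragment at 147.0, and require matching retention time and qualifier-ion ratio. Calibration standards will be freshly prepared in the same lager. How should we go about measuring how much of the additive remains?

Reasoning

Ten milligrams per litre of a compound weighing 322 daltons is about 31 micromolar, thousands of times above a typical triple-quadrupole detection limit. We can dilute a hundredfold into the linear range and still follow a loss of ninety percent or more. Dilution also reduces ion suppression, and the co-eluting carbon-13 standard corrects what remains, including changes as the beer ages.

Barley contributes its own coumaroyl compounds, many of which give a fragment at 147. To interfere, however, one would also need the same precursor mass, retention time and qualifier ratio. Even a hundred micrograms per litre of perfectly matching material would be only one percent of our dose, and the undosed bottles would reveal it at each sampling.

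The coumaroyl double bond can switch from trans to cis, giving an isomer of the same mass that may elute separately. That is driven mainly by ultraviolet light around 300 to 350 nanometres, which amber glass largely blocks, and thermal conversion at 25 degrees should be slight. Brief exposure during preparation would affect the labelled standard in the same proportion once it is added, so the ratio should hold.

Could degradation products be counted as surviving additive? Amide hydrolysis is very slow at beer's pH of about four, and its products are lighter. Oxidation is more plausible, although a typical 0.1 milligrams per litre of packaged oxygen is only three micromolar, about a tenth of the dose. Oxygenated products and dimers have different masses and should elute differently, so they would correctly register as loss. Fresh calibrants will not have decayed alongside the samples, and with a precision of around five percent, triplicate bottles over six months should readily reveal a decline of fifteen to twenty percent.

We can go ahead as planned, with good confidence that the method will measure the intact additive. The analyte-to-standard ratio, read against the fresh lager calibration and expressed relative to the starting concentration, will give the fraction remaining at each temperature.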